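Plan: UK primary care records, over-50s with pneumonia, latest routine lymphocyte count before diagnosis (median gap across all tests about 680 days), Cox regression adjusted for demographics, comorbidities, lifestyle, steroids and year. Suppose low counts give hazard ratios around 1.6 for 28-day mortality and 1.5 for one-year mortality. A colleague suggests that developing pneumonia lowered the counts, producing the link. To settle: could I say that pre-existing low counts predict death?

Acute infection does lower lymphocyte counts, and sicker patients tend to have larger falls, so your colleague's mechanism is real. What matters is how many of your samples it could reach. Pneumonia develops over days to a few weeks, whereas your median gap is nearly two years. That median covers all tests, so each patient's latest will tend to be closer, but routine samples should still mostly precede the illness by months.

A minority taken during early symptoms could inflate the estimate. As a rough illustration, suppose they made up a quarter of the low group and 8% of the remainder. If those patients had twice the usual mortality, they would generate a ratio of only about 1.15. They would need around six times the usual mortality to produce 1.6 unaided, which is implausible merely for having had a recent blood test. You can show this directly by repeating the model without counts from the last 30 days, and I would expect at most modest attenuation.

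Low counts may also reflect frailty or chronic disease that your covariates capture imperfectly. That could explain a fair part of the association, but it would undermine only a causal claim. A marker of underlying vulnerability is still a predictor.

So yes, with those results you could say that pre-existing low lymphocyte counts predict higher mortality among over-50s who develop pneumonia, with about a 60% higher hazard over 28 days and 50% over one year after adjustment. The developing pneumonia is unlikely to account for that. Report the gap for the counts actually analysed alongside the 30-day exclusion, and avoid implying that low counts themselves cause the deaths.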